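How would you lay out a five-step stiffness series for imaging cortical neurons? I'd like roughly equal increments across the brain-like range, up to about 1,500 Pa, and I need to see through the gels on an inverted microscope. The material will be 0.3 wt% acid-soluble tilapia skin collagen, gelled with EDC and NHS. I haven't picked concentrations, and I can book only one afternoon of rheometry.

With so little instrument time, you'll be predicting some formulations from others. That works only where the response is smooth and still rising. Too little reagent may give no coherent material, plenty may give the same material repeatedly, and an unsuitable share of a helper reagent can make the interval between them uneven.

All three apply to this collagen. The familiar choice of half to one mole of NHS per mole of EDC spoils linearity, though we don't know why, so your calculated steps could be quite unequal. Omitting NHS is no escape, as even 100 mM EDC then reaches only about 500 Pa.

Keep NHS at one tenth of the EDC molarity, and work between 22 and 100 mM EDC. At that ratio, 10 mM fails to set stably, and 150–200 mM merely levels out near 1,650 Pa. Mix ice-cold collagen at pH 3 with ice-cold crosslinkers, holding salt constant, and let it set overnight at 25 °C. Add no neutralizing buffer, because the resulting fibrils would obscure your view.

Spend your afternoon measuring day-old gels made with 22, 50 and 100 mM EDC at 37 °C. If they read near 145, 780 and 1,490 Pa, use 22, 37, 53, 77 and 100 mM for steps of about 340 Pa. Otherwise, recalculate the doses between your own neighbouring readings.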